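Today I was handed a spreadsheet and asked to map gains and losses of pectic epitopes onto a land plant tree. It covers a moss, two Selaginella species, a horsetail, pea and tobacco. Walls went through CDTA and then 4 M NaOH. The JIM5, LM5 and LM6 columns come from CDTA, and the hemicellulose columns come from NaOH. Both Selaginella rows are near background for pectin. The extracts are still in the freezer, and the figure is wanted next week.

I can't score those rows as losses yet. Spikemosses release these epitopes mainly into NaOH, and nobody looked there. My tree could end up presenting a change in extractability as the disappearance of a polymer. Horsetail galactan and arabinan may be understated too, though the evidence for that is thinner.

First I need both frozen extracts from every species reprinted and probed with JIM5, LM5 and LM6. I'm tempted to skip JIM5 on NaOH because the esters will be gone, but it can still detect homogalacturonan there. I'll add LM19 to catch unesterified material it might miss.

For each antibody, I'll take unsaturated spots at equal starting wall mass and work out NaOH signal / (CDTA signal + NaOH signal). That goes beside the tree as an extraction trait. A genuine signal in either extract counts as presence, and I'll check doubtful ones with graded enzyme digestions against buffer controls.

Anything blank in both stays unresolved until I have labeled sections and sugar analyses of the walls, extracts and residue.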